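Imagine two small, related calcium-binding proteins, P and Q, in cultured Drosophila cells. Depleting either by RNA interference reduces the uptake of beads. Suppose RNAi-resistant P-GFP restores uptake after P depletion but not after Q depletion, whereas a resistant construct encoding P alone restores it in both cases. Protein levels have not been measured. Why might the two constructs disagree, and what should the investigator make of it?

**1. Why could P-GFP pass one test and fail the other?**

Replacing P shows only that the fusion suffices for that task at that dose. Replacing Q is a separate test. The same pattern occurs with a small actin-binding protein in mammalian cells, and even there its cause is unresolved. The tag might reduce activity or hinder binding to partners, or the untagged construct might yield more protein. For these fly proteins, those are only candidate explanations.

**2. How can the investigator narrow them down?**

She should blot both forms from Q-depleted cells with an antibody against P. If untagged P is more abundant, she should match the levels and repeat the assay with control, unrescued and Q-rescued cells. A difference that persists implicates the tag without revealing how it acts. One that disappears points to dose.

**3. Can she say that Q has a unique role in uptake?**

No. She should drop that claim, continue with untagged P, and report that P substitutes at the level expressed, without assuming that native amounts would do so.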